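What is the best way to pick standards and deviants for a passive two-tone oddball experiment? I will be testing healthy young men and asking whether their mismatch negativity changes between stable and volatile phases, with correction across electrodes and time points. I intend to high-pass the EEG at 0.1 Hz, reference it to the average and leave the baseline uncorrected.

Require at least two identical tones before any trial you use. Count pitch changes as deviants, then subsample the repeats so that every preceding run length contributes as many standards as deviants. Compare deviant minus standard across phases.

On your pipeline, the traditional five-repetition requirement gives a strong overall response but sometimes misses that it is larger during stability, so an impressive waveform can accompany a misleading null. The shorter requirement with matching detects the difference. Specify both the minimum and the matching before you look at the data.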